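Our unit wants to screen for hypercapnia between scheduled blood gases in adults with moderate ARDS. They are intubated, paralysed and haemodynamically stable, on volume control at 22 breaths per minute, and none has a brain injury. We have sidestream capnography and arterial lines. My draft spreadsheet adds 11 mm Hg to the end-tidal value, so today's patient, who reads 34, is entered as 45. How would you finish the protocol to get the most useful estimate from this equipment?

An entry of 45 could hide substantial hypercapnia. The gap differs between patients and widens as PaCO2 rises, so a constant can fail in the very people you want to find. You can instead remove the average gap by changing the breath you measure.

1. Verify that the patient remains stable and passive and can tolerate a pause. Note the ordinary end-tidal value. For validation, draw arterial blood just before the hold.
2. Immediately before measuring, select 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, which provides a 4-second expiration. Keep inspired oxygen as it is.
3. Apply a 10-second end-inspiratory hold. This is the crucial step, probably because it lets alveolar gas mix and approach venous PCO2 while collapsed units reopen.
4. Release, and take PCO2 at the end of the first exhalation. Look for a plateau and an effort-free flow trace, since efforts can give falsely low values.
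5. Return to the original settings. Do not average back-to-back holds, as one may influence the next.

Enter that reading without adding 11 or scaling for dead space. It typically sits 1–2 mm Hg above PaCO2, and most errors fall within about 6.5 either side of that bias. Flag readings above 48 as probable hypercapnia, but expect this threshold to miss roughly a quarter of cases.

To validate, subtract PaCO2 from both the ordinary and post-hold readings. For each, calculate the mean difference ±1.96 standard deviations, accounting for repeated measurements within patients. Examine bias and scatter separately. An added constant changes only bias, whereas the hold should improve both in ARDS.

Local checking matters because the evidence is sparse and, for ARDS, limited to COVID-19. The approach is unvalidated in severe ARDS, hypocapnia, haemodynamic instability and brain injury. Continue using blood gases whenever CO2 needs tight control.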